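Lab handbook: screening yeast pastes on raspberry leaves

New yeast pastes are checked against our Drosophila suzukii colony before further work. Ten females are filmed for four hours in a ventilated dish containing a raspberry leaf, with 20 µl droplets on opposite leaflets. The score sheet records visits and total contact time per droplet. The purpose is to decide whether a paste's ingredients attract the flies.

1. Prepare blanks from agar and water alone, starting at 1–2%. Flies can favour even foodless gel far above water, so beating water proves little.
2. Check that 20 µl blanks stay raised for four hours, because that concentration range is unvalidated.
3. Place each paste opposite agar, randomising sides, so the same flies encounter both.
4. Include dishes of agar opposite water. These measure the blank's own pull, which may differ between colonies.
5. Credit the ingredients only when paste beats agar within dishes, since a droplet's mere presence can earn visits and lingering.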